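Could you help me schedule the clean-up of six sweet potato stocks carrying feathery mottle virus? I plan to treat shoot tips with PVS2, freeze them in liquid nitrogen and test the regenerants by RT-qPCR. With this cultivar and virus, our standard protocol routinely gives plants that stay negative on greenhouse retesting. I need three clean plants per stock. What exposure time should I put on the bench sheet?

Put down your standard time. Exposure needs rethinking when plants regrow but stay infected, as happens with Potato virus S in potato after ordinary cryotherapy. That calls for ribavirin or heat beforehand or, failing both, a trial of a very long exposure that loses nearly every tip and has slim support.

Your protocol already gives lasting negatives with this cultivar and virus, so you have no reason to sacrifice regrowth. Size the batches from your normal yield of clean plants, freeze as usual, and keep both the first test and the greenhouse retest.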